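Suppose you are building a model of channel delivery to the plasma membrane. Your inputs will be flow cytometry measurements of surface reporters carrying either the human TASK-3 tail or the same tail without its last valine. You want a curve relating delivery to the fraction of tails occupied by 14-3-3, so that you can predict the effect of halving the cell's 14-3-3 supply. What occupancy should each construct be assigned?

Start from how a tail becomes occupied. It must first be phosphorylated, since unphosphorylated TASK tails bind no isoform detectably. Call the phosphorylated fraction p. With one isoform at free concentration C, simple equilibrium binding fills C/(C + Kd) of those tails, so

occupancy = p × C/(C + Kd).

Surface signal lies downstream of this product and cannot separate p from Kd. Assigning the poorly delivered deletion zero occupancy amounts to assuming that it cannot bind. In fact, the deletion lowers p substantially while raising Kd only severalfold to roughly twentyfold, mostly into the low micromolar range. Only sigma's binding becomes unmeasurable.

Each factor therefore needs its own measurement. Synthetic phosphopeptides fix p at one, so titrating parent and deletion side by side gives Kd. Do this with several isoforms. A Phostag gel of the cellular reporters, with and without phosphatase, gives p as the shifted share of total signal.

For an isoform mixture, sum C/Kd over the isoforms to obtain S. Assign each construct an occupancy of p × S/(1 + S), and anchor zero with the serine-to-alanine reporter.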